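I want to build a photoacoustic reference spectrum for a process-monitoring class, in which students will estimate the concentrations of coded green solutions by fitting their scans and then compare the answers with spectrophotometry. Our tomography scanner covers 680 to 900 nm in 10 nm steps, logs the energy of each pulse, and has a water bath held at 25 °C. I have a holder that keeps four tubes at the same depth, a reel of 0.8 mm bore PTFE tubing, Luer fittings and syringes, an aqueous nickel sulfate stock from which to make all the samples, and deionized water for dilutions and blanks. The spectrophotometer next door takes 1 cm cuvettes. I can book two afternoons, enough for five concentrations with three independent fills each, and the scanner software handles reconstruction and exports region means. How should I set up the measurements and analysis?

The comparison depends on the solution in the tube being the same as the one in the cuvette, and I see little opportunity for it to change. Nickel sulfate diluted in deionized water remains mildly acidic, with no buffer or base to precipitate it. The hydrated ion should neither soak into PTFE nor bleach or aggregate as an organic dye might. Because it absorbs weakly, I will be working at tenths of a mole per liter or more, where trace losses to syringes and fittings are irrelevant. Leaks and bubbles should be apparent on filling or as disagreement between fills.

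Water absorbs more toward 900 nm, where nickel is weak, so the scan may differ from the cuvette spectrum there. Water blanks account for most of the background, and the fixed depth makes attenuation by the bath common to standards and unknowns. The pulse log covers laser variation, while the bath holds temperature steady. Concentrated salt can also change how efficiently heat becomes sound, and strong absorption can shade the tube's interior. I am unsure how much curvature these will cause, but the narrow bore limits shading, and five concentrations will show the usable range.

The straightforward setup should therefore do. On the first afternoon, I will prepare five evenly spaced concentrations, read them against water in the spectrophotometer, and begin scanning from 680 to 900 nm with three sample tubes and a water blank in the holder, all settled at 25 °C. On the second, I will finish the three independent fills per concentration, collecting the nickel as hazardous waste. With reconstruction settings and regions fixed, I will normalize for pulse energy once, subtract the blank, and take the slope against concentration at each wavelength over the linear range as my reference. Students will scale that spectrum to fit coded solutions within the same range, then compare their estimates with those from absorbance near 720 nm.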